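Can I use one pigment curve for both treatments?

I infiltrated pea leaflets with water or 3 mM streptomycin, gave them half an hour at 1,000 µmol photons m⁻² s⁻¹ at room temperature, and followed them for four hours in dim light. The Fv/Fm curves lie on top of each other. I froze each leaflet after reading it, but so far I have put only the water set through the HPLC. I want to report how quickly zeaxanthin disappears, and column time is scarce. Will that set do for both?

Run the streptomycin leaflets through the HPLC too. Streptomycin can slow zeaxanthin epoxidation even when Fv/Fm matches the controls, so your water curve would probably understate what remains. The epoxidase is nuclear-encoded, but that does not protect it from indirect effects. It may respond to blocked photosystem II repair before any extra damage shows, although that explanation is unproven.

For each leaflet, calculate the de-epoxidation state from zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V):

DEPS = 100 × (Z + 0.5A)/(V + A + Z).

Compare treatments before exposure, at its end and throughout recovery. Similar peaks followed by a slower fall with streptomycin point to reduced epoxidation. Allow for a gap of only about ten percentage points, and use the scatter in your water set to judge whether you have enough leaflets. The evidence for this modest effect is limited, so your own comparison matters.

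If you find no gap, check uptake by confirming that identically treated leaflets fail to recover Fv/Fm after severe light stress.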